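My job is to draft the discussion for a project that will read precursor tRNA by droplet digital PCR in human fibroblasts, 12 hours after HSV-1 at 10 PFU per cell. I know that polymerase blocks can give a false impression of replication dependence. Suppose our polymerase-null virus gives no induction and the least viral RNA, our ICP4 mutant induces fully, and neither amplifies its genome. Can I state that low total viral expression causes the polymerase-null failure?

I can offer it as the most plausible cause, but that is as far as I can go. Polymerase deletion abolishes induction here and a nonreplicating ICP4 mutant preserves it, so I can say outright that replication is unnecessary. However, these viruses differ in which products they make as well as how much, leaving room for specific products that substitute for one another. I will write: "Induction does not require genome replication, and its absence after polymerase deletion likely reflects insufficient total viral expression."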